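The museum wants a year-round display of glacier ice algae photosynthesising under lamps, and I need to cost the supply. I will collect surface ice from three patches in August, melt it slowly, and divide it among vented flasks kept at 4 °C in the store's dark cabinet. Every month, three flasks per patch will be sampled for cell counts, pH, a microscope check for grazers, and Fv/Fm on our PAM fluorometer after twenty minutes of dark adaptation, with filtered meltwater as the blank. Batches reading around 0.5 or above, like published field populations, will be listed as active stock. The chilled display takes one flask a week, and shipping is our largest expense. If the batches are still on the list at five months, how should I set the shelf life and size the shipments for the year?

Five months is about 22 weeks, so on paper I need three shipments of 18 flasks. But I only collect in August. Later shipments would be just as old wherever they had waited, and the last flask has to work at twelve months.

What would staying on the list prove? Fv/Fm is a ratio from whatever still fluoresces, so if nine cells in ten died and lost their chlorophyll, the remainder could still read 0.5. Counts might miss that, since dead cells can keep their walls and dark pigment. Even living cells can retain working photosystem II in darkness while losing much of their capacity to fix carbon. A flash lasting under a second says little about a week under lamps, which is my main risk. These algae do overwinter, but frozen, and 150 days at 4 °C could draw heavily on their reserves. Losing just half a percent of their carbon daily would halve it.

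Suffocation seems unlikely in cold, dilute, vented flasks, and I already check for grazers and pH drift. The meltwater blank covers dissolved fluorescence. What I lack is evidence of photosynthesis in the display itself.

I could measure oxygen, but ten thousand cells per millilitre might yield only around ten micromolar a day against a background near 400. Concentrating a subsample twentyfold should give a readable change within hours.

I won't set shelf life from the list. In August and at each monthly check, I'll give one flask per patch a week in display conditions, then measure light and dark oxygen change in concentrated subsamples, scaled back to flask volume. Shelf life will be the oldest age retaining half of August's net output, my working cutoff. I'll provisionally cost one shipment of 52 display flasks plus test stock, promising the museum only the months that pass.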